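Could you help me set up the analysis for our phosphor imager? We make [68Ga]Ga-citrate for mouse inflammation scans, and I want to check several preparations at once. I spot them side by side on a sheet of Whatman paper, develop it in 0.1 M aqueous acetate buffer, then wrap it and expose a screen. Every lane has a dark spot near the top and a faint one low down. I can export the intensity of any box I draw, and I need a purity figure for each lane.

The usual approach is to box the upper spot and divide by the whole lane, but on your sheets that box may also contain free gallium. Aqueous acetate can spread free gallium into two spots on cellulose, at roughly Rf 0.2 and 0.95. The latter coincides with gallium citrate, so even a perfectly sharp image would overstate purity. Your imager is suitable, but the separation needs changing.

1. Replace the paper with iTLC-SG strips. This is the decisive change, as it should put free gallium near Rf 0.1 and your tracer near 0.9.
2. Mix fresh mobile phase by adding 0.58 mL glacial acetic acid and 1.36 g sodium acetate trihydrate to 100 mL water.
3. Run two controls, one of generator eluate and one of product, applying a few microlitres and developing over about 8–10 cm. Accept the system only if the eluate forms one spot near the origin with no signal at the product position. Experience elsewhere is mixed, so also run eluate on your old paper to see whether it splits in your hands.
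4. Develop the preparations exactly like the controls and expose the screen without saturating it. Draw two boxes per strip, meeting in the blank zone between the control spots, near Rf 0.5.
5. Subtract an area-matched background from each box. Purity (%) is 100 × upper signal / whole-strip signal, with above 95% the customary requirement. Decay cancels because the entire strip is exposed at once.
6. Give each preparation a second iTLC-SG strip in acid-citrate-dextrose solution A. Colloid (%) is 100 × origin signal / whole-strip signal. This says nothing about free gallium, which travels with the tracer. The lower acetate box should already contain the colloid, so make no further deduction.

If step 3 fails, try iTLC-SG with methanol/acetic acid (9:1). If you must keep paper, use acetone/glacial acetic acid (3:1), expecting free gallium near 0.3 and product near 1. Either alternative needs the same controls.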